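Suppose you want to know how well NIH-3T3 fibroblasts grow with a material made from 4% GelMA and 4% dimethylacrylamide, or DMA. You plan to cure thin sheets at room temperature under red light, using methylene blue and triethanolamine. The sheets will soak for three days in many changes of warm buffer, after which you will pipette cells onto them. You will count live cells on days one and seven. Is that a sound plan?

Ask where the cells are when the light comes on. When these fibroblasts are mixed into the liquid ink, they are surrounded by DMA, which kills them, and most of it is still unreacted when a short cure has set the gel. In that situation, you keep DMA low, move quickly and cure at 4 °C. At this concentration, curing on the bench would cost you about half the day-two viability you could have had.

Now look at the order of our steps. We cure, we wash thoroughly for three days, and only then do we add cells. During mixing and illumination, the fibroblasts are in their flask in the incubator. Cooling the sheets at that stage cannot protect them, and it would slow the cure. Nor are we trying to match the mechanics of any cold-cured samples, which would be the other reason to chill.

So the plan is sound. Cure at room temperature, complete the warm washes, seed the sheets and take your counts on days one and seven.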